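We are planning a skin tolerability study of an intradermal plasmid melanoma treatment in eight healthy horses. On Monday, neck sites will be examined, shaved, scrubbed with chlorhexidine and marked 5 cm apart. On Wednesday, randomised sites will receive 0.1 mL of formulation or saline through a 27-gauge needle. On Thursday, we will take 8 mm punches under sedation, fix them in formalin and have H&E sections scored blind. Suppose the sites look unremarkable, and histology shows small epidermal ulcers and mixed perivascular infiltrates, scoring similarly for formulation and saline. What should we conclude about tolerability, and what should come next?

Matching scores would suggest that the formulation added little damage, but ulcers are not an expected response to 0.1 mL of saline, so something shared by the sites needs explaining first.

The needle could cause a narrow track and mild inflammation, although a 27-gauge puncture is a poor explanation for ulcers beyond the entry point. Biopsy handling can tear off epidermis, but neither that nor fixation produces an inflamed ulcer bed. Spread of such a small dose across 5 cm is unlikely, and a systemic reaction would be an odd cause of focal epidermal loss. Insect bites remain possible, though they should not consistently coincide with your marks.

The preparation is the stronger suspect. Shaving and scrubbing come from surgical practice, where microscopic abrasions pass unnoticed because nobody scores that epidermis. Here it is your endpoint. A razor can nick thin equine neck skin, chlorhexidine scrubbing can aggravate the damage, and three days may be enough for it to look normal while still healing underneath. I think this is the likeliest cause, but your design cannot separate it from injection injury because every sampled site receives both. The risk is that this background hides a modest reaction to the formulation, which blinding and randomisation cannot remedy.

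You could conclude that there was no visible or severe local reaction at 24 hours, while leaving microscopic tolerability unresolved. Since the study is still being planned, replace Monday's shave and scrub with guarded clipping that leaves short stubble and does not touch the skin. Also take one punch from a clipped, uninjected site on each horse, scored blind with the rest. If those sites are intact and saline produces little beyond a needle track, the formulation comparison becomes interpretable. If they too are ulcerated, the injury cannot be attributed to the needle, and pre-existing skin disease becomes the next suspect.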